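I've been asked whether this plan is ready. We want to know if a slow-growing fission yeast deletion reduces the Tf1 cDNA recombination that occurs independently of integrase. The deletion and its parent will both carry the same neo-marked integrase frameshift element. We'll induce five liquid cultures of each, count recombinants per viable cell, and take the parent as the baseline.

Most people would worry that slow growth means fewer cells plated, but dividing by viable cells takes care of that.

What catches my eye is a baseline made by wiping out an entire protein. A sweeping change can disable two things and leave one to take the blame, as when deleting the E. coli activator yqhC also cuts into the gene it regulates. With Tf1, the frameshift removes both catalysis and the protein's separate contribution to recombination. A host mutant that still makes integrase has a head start over that control, which can hide an early defect.

That requires integrase on one side of the comparison, though. Here both strains carry the frameshift, and our question concerns precisely the recombination left without the protein. Only the host differs, so the parent with the frameshift is the matched baseline. I'll approve the plan as written and start the cultures.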